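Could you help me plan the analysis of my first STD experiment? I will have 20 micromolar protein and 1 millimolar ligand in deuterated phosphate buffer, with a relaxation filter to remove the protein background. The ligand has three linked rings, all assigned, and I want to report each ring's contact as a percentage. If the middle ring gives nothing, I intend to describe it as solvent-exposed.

A quick map could call a contacting ring solvent-exposed. Protein-induced broadening can make STD unmeasurable even at your excess, as happens to the internal galactose of linker-bearing lacto-N-neotetraose with human galectin-4.

To find out whether your pair is affected, turn the filter off and compare proton spectra of free ligand and your mixture under identical buffer, temperature and field conditions. Marked selective broadening makes all your percentages untrustworthy. One practical replacement shows broadened protons as probably involved, alongside those with clear STD. If the lines remain sharp, report percentages as planned.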